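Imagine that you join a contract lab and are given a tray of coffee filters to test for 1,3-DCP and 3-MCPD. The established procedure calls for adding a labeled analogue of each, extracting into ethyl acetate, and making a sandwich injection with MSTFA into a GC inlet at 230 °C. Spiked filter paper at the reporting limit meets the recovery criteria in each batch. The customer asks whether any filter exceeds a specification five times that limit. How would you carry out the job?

Some of you will have paused at 230 °C, and it is useful to recall why. In sandwich silylation with MSTFA, these compounds give more signal with the inlet held near 100 °C than at 200–250 °C. That matters when you are designing a method or cannot see low enough. Results differ between labs, so you would then inject a standard in triplicate at 100, 150 and 250 °C on your own instrument, compare raw areas, and pick the best repeatable response for the weaker analyte.

Now look at what this lab already has. Each analyte has its own labeled analogue, and spiked paper passes at the reporting limit. If some fraction of the analyte is lost, the same fraction of its analogue goes with it, and the ratio survives. You don't need to know what caused the loss. The remaining worry would be too little signal, and the passing spikes answer that at a concentration well beneath the customer's specification. This method needs no change.

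So here is your day. First, weigh the filters and add both analogues before any extraction, so that they experience everything the analytes do. Second, extract the samples alongside a blank and the usual reporting-limit spike. Third, inject calibrants, controls and samples with MSTFA at 230 °C, exactly as the procedure says. Fourth, divide each analyte's area by its analogue's area, read the concentration from the calibration line, and convert it to an amount per mass of paper. Fifth, review the blank and spike against the normal batch criteria.

Then answer the question you were asked. Flag each filter that exceeds the specification, report the others as meeting it, and leave the inlet at 230 °C for the next tray.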